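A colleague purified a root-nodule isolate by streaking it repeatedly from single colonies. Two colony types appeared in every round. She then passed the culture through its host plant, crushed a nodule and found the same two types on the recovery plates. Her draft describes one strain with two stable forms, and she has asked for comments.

First vortex a single colony in buffer with sodium deoxycholate for five minutes at maximum speed, using a dilute concentration that both types survive compared with a detergent-free control. Dilution-plate, wait at least a week, and check whether each type now breeds true. Tightly associated organisms can share both colonies and nodules, so neither of her checks establishes purity. Stable lines with different DNA fingerprints are separate strains, whereas genetically matched types that keep regenerating each other suggest dimorphism. Until she knows, the draft should call the culture a suspected mixture.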